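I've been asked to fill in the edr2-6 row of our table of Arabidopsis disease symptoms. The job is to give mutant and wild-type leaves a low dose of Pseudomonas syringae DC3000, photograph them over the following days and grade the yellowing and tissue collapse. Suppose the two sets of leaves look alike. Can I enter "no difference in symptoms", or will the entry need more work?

I should enter "no difference in symptoms" and note the dose and scoring days. I would hesitate if this were powdery mildew, where edr2-6 can look susceptible in a sparse, day-five assay despite bearing far fewer conidiophores a week after heavy inoculation. But my pathogen is Pseudomonas syringae, and its symptoms on edr2-6 resemble those on wild type at high doses as well as low ones. I have no reason to repeat the work with more bacteria. I'll grade the leaves side by side as planned and complete the row.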